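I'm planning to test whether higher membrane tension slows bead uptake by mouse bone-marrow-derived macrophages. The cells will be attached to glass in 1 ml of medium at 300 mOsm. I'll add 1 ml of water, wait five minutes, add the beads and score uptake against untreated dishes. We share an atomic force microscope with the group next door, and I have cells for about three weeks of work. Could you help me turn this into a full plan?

Start by finding a dilution that raises tension in your macrophages. In some adherent cells, halving osmolarity gives no detectable rise in membrane tether force, although quartering it does. Labs get different results, so measure the response yourself. Otherwise, unchanged uptake could simply mean unchanged tension.

1. Coat a calibrated cantilever for one hour in 2.5 mg/ml concanavalin A. Use the medium, surface and temperature planned for the uptake assay.
2. As starting settings, approach at 1 µm/s, touch the cell at 100 pN for 5–10 seconds, retract 10 µm at 10 µm/s, and hold. The force step at breakage is the tether force. Keep only single tethers that break within 15 seconds.
3. Record baselines in separate dishes, then add a water volume of V(C₀/C − 1), where V is the starting volume, C₀ the starting osmolarity and C the target. You need 1 ml for 150 mOsm and 3 ml for 75 mOsm. Give control dishes isotonic medium, and hold any stimulant at a constant concentration.
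4. Measure the same cells just after the addition and at five minutes.
5. Convert force F to apparent tension with T = F²/(8π²B), assuming a constant bending rigidity B of 2.7 × 10⁻¹⁹ J.

The comparison between doses decides the experiment. If 150 mOsm raises force relative to the isotonic addition, keep your original recipe. If only 75 does, try intermediate doses and take the mildest that works. If neither does, check the assay and try stretching the cells.

Then score bead uptake over the period in which you found force to be raised. Dilution changes more than tension, so confirm any effect on uptake by stretching cells on fibronectin-coated PDMS, with cells plated on pre-stretched PDMS as the control.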